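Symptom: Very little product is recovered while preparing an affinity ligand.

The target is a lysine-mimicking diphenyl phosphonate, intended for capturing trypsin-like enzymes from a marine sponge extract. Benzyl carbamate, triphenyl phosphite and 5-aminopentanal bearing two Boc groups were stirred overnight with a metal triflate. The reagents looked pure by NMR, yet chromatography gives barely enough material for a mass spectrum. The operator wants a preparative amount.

Suspect the protecting groups before the purification. Even pure bis-Boc aldehyde gives no more than about 5% here, perhaps because the catalyst strips off one Boc, and the mono-Boc form cyclises.

Repeat the reaction with 5-azidopentanal, stirring for 16 hours at room temperature with catalytic copper(II) triflate in dichloromethane. Substituted phosphites may need other conditions. Yields near 60–70% are plausible but sparsely documented, so verify this on a small scale. Shield the potentially explosive azide and never distil it. Reveal the amine using polymer-supported triphenylphosphine in THF, plus water, for roughly 72 hours.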